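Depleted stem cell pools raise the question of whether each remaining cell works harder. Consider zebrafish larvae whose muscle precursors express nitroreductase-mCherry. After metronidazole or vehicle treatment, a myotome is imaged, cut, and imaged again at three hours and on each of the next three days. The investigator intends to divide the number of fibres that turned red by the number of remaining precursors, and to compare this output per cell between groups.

The numerator must first be corrected. Injured fibres can redden without fusion, probably by absorbing mCherry released from ablated cells. With few survivors in the denominator, even a handful of these can mimic compensation. Vehicle controls lack this artefact and cannot correct it.

Follow each fibre through the series. Exclude and report those already red before injury, and those that redden within hours at ablated wounds and then fade. Divide only the fibres gaining lasting label, from about one to two days as timed in controls, by the number of intact precursors.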